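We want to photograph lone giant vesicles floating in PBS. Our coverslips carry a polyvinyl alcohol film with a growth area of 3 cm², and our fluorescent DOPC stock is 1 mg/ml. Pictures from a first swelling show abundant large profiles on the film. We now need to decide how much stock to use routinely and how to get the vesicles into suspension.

The decisive detail is that PBS contains physiological salt. In it, membranes swell into attached hemispheres that crowd together. Tapping therefore releases clusters, whereas the separate spheres formed at low salt come away singly.

It follows that growth must be sparse. Taking 1.3 µg/cm² as a provisional load gives 1.3 × 3 ÷ 1 = 3.9 µl of stock, evenly spread. Detachment must also be mild, which excludes sonication, so pipette 200 µl gently up and down just above the film without tapping. Check after transfer, and deposit less if rings still touch.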